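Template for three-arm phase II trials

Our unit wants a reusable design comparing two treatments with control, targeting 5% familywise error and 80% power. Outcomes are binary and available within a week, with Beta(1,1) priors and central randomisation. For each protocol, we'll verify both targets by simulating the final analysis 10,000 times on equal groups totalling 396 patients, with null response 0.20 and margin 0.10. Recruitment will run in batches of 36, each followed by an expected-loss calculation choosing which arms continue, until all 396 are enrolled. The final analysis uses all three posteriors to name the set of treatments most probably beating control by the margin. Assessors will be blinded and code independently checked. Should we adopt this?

I'll start with how much information the trial holds. With 132 patients per arm and a response rate of 0.20, the standard error of a difference is roughly 0.05. If the final rule amounts to requiring an observed advantage above 0.10, each ineffective treatment passes about 2% of the time, giving roughly 4% familywise error. That looks plausible for equal groups. Power would be high at a true response of 0.40, though only about half at 0.30, which is on the margin itself.

Simulation noise seems harmless, since 10,000 runs estimate a 5% rate to within roughly 0.4 percentage points. The priors add only two patients' worth of information per arm, and outcomes available within a week should keep pace with the batches unless recruitment is very fast.

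The interim decisions worry me more. Eleven batches allow ten chances to change which arms continue. At the first, there are about 12 patients per arm, and the standard error of a difference is roughly 0.16, larger than the margin. Even a treatment with a true response of 0.40 will tie or trail control at that point about one time in five. Whether it gets dropped depends on the loss function, which the proposed simulation never exercises.

Nor will the final groups necessarily be equal. An arm stopped early keeps a wide posterior and a selected estimate, yet still enters the final decision, while surviving arms gain patients. If control can stop, both comparisons inherit its noise. The posteriors remain valid under adaptive allocation, but their frequentist error rates can move in either direction. The simulation therefore verifies a different trial from the one you would run.

I would adopt the template only after one change: simulate the whole procedure, including every batch, expected-loss decision and final selection, with neither, one and both treatments effective, and tune it until both targets hold. I am confident the present check cannot establish those targets, though unsure how far the design would miss them.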